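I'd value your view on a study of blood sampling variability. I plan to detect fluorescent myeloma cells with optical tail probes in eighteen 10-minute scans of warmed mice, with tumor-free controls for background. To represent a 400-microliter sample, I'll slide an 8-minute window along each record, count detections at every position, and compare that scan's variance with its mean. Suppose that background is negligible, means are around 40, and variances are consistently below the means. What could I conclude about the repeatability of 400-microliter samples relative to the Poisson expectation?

The Poisson rule that variance equals the mean describes independent samples. The comparison here uses something different: 8-minute windows within a 10-minute record, whose starting points span only 2 minutes. Any two windows share at least 6 minutes of data, and the central 6 minutes belong to all of them. Those shared detections contribute fully to the mean but nothing to the within-scan variance, so the effect of overlap does not cancel in the ratio.

Its size can be calculated for a perfectly Poisson stream. A mean of 40 implies five detections per minute. Two windows offset by d minutes differ only in their end segments, so their difference has a variance of 10d. The expected variance across positions is half the average of that quantity. Since the average offset between two positions in a 2-minute range is two thirds of a minute, the expected variance is about 3.3. Ideal Poisson counts would thus give a variance near one twelfth of the mean, and even a stream several times more variable would usually fall below the mean. Negligible background does not help, and averaging eighteen scans only reproduces the same bias.

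Nothing can therefore be concluded from variances below the means about 400-microliter samples being more repeatable than Poisson predicts. The result is expected from the windowing, and each scan holds only one independent sample of that size. To answer the question, record much longer scans and use non-overlapping 8-minute windows, for example seven per hour, pooling within-scan estimates across mice. The Poisson benchmark is then a variance of 40, or a coefficient of variation of about 16%. The existing design could be compared with simulated Poisson records analyzed identically, or divided into non-overlapping 1-minute bins, but that would test only short-timescale fluctuations and would not establish the repeatability of separate 400-microliter samples.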